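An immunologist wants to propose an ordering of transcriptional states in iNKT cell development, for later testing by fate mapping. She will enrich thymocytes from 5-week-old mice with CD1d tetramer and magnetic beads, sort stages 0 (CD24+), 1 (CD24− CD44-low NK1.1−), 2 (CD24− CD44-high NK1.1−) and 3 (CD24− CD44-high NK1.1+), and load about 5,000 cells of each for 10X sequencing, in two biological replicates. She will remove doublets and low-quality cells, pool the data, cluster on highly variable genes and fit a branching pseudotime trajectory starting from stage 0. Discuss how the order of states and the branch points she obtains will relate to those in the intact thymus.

Presorting could distort the trajectory if intermediates fell outside the gates. Here the four gates together cover essentially all thymic iNKT cells, so transitional cells are collected in one adjoining fraction or another. Clustering uses gene expression, allowing states to span or subdivide the gates, and two replicates provide a check on reproducibility. Loading equal numbers overrepresents stage 0, which improves coverage of early states but means that cluster sizes do not reflect thymic abundance.

Her ordering should therefore broadly reflect the intact thymus, running from stage 0 through early proliferating states towards NKT2, NKT17 and NKT1 fates, with stage 3 mainly NKT1. The exact branch points remain inferences from transcriptional similarity, suitable for testing by fate mapping.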